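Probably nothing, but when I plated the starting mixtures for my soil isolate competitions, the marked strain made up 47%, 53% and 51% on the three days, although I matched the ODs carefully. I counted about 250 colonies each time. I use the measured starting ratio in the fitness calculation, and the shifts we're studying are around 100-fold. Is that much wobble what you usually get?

Yes, that's normal. With 250 colonies and a true 50:50 mixture, sampling alone gives a standard deviation of about 3 percentage points, so 95% of counts should fall between roughly 44% and 56%. Your numbers are what perfectly matched mixtures would give.

Using the measured starting ratio is right, and its counting error of about 13% is negligible beside a 100-fold shift, so carry on as you are. The count worth extra effort is the loser at the endpoint, which might be only two or three colonies out of 250. Plate it selectively at a lower dilution if you can, or spread extra plates.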